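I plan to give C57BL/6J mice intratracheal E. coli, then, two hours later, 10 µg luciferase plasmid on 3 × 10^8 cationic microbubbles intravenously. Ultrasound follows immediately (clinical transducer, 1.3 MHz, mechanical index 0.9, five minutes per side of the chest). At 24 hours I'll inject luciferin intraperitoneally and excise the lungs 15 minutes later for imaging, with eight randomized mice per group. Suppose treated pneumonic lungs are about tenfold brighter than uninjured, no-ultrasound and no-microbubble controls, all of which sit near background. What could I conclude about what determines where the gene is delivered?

A plasmid riding a microbubble circulates within seconds through both healthy and infected lung. Beside air-filled alveoli it receives little ultrasound, because air reflects the beam. Where fluid or collapse has displaced air, sound enters, the bubble cavitates, and nearby cells briefly admit DNA. Those cells then have a day to make luciferase.

The plasmid also visits the liver and spleen, raising the possibility of delivery there. Outside the beam, however, it mostly meets nucleases and phagocytes, and the near-background no-ultrasound lungs show how little circulation alone achieves. Substantial distant expression is unlikely, although excised lungs cannot establish this, particularly for heart or liver within the beam.

Leaky lungs might also receive more luciferin. Yet this small molecule readily reaches healthy lung within 15 minutes, and promptly imaged tissue retains enough ATP to glow, so a tenfold artefact is implausible.

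The result would support the conclusion that lung delivery requires microbubbles, ultrasound and injury together, and so favours injured lung within the beam. Loss of aeration is the likeliest explanation, although these groups do not separate it from a contribution of inflammation to uptake or expression.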